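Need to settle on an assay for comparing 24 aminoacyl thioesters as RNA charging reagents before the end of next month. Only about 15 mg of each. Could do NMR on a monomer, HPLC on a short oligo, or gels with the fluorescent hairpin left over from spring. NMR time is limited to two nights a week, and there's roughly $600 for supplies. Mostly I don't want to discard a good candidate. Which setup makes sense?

Use the fluorescent hairpin on acid gels, then confirm by HPLC. Gels handle all 24 in parallel with little material, while monomer NMR could reject compounds that only work well on duplex RNA.

1. Check that the hairpin is intact, has a free terminal diol, and gives a resolved shift with a known charging reagent.
2. Set up 10 µL reactions with about 1 µM hairpin and 100 mM thioester in 0.5 M MES, checking that the final pH is 6.5. At a molecular weight of 300, each uses 0.3 mg.
3. Sample duplicates at 2 and 24 hours into acidic formamide dye. Run cold 20% urea gels in 0.1 M sodium acetate at pH 5, without heating the samples. Include a positive control and a blank on each.
4. Retest weak candidates at 200 mM and at pH 6 and 7.5.
5. Run the best few and any remaining negatives by HPLC on a short duplex, since small gel shifts can hide real charging.

Allow one week for validation and two for screening. Spend roughly $200 on gels and the rest on the oligo and a few mass confirmations. Use the NMR nights to check stock purity and concentration, so degraded samples aren't mistaken for poor reagents.

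If the hairpin won't resolve in the first week, make HPLC the main screen. If you do any monomer NMR, use adenosine rather than AMP, whose phosphate can suppress charging and make a good thioester look poor. That may not hold in every setup, so compare the two with one working thioester first.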